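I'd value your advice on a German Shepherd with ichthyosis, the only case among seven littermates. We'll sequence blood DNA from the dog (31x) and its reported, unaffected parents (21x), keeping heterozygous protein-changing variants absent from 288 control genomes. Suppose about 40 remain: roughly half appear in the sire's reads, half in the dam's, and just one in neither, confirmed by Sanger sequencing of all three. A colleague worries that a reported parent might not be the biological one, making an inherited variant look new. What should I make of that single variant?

The other rare variants provide a parentage test. Being absent from 288 controls, they are unlikely to be shared by chance. If either reported parent were wrong, roughly 20 of the 40 should appear in neither animal. Even a full sibling of the true parent would leave roughly ten unexplained. Finding just one, with the rest divided evenly between sire and dam, strongly supports both parents. It also fits the expectation of roughly zero to two new coding mutations per offspring.

A parental allele could have been missed, but that is very unlikely for an ordinary heterozygote at 21x coverage with Sanger confirmation. Low-level or germline mosaicism remains possible. This would affect recurrence risk, although the mutation would still be recent.

The variant is therefore best read as a genuine de novo mutation and the leading candidate for a dominant ichthyosis, consistent with healthy parents and one affected puppy. Further parentage testing is unnecessary. New mutations can be harmless, so causation depends on the gene's role in cornification, the predicted effect on the protein and, ideally, supporting changes in skin. The next steps are to confirm its absence in the six littermates and check the existing genomes for recessive candidates in known ichthyosis genes.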